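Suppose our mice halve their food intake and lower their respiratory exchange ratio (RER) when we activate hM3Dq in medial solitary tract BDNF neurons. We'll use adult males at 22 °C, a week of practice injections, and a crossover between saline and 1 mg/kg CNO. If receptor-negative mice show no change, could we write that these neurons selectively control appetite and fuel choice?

Injection stress is the obvious objection, but habituation and the saline crossover answer it.

The harder matter is claiming selectivity from one intense perturbation. Anything that damps an entire system also damps the part you happen to watch, and controls showing where an effect starts can't show how widely it spreads.

Your controls would trace the effect to the BDNF neurons. Yet at 1 mg/kg those very neurons can lower energy expenditure and body temperature, probably by bringing on something like torpor. Scant eating and reliance on fat belong to that state, so part of your apparent selectivity could be general suppression.

From that result, report the dose and the reductions, and say that torpor-like suppression was not excluded. To go further, step down through 0.3 and 0.1 to 0.03 mg/kg, with hourly expenditure traces and temperature readings before dosing and 2 and 24 hours later. Make your feeding and fuel claims at the lowest dose where intake and RER fall while expenditure and temperature hold, most likely about 0.03 mg/kg.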